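A hydroponic grower naturally assumes that manganese gone from the tank has entered the crop. Yet in aerated systems much of it can vanish without reaching the plants, possibly by precipitation or microbial oxidation. Uptake is overstated unless the tissues are analysed.

A seaweed chemist may likewise weigh whatever calcium precipitates from a mild extract and call it alginate. The pellet also holds other material, including fucose-rich polysaccharide, so its weight exaggerates the yield. Both workers credit one contributor with a total that has several.

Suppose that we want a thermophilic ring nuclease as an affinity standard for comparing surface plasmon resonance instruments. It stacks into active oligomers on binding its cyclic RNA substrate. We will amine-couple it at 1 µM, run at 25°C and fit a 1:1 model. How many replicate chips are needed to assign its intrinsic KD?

The total here is ligand leaving the chip, and the fit credits it all to dissociation. Crowded protomers can probably assemble and cleave the ligand, whose products then depart. Like the missing manganese or the extra pellet mass, this loss inflates the estimate, so every replicate would give too high a KD.

Evidence from one nuclease puts the error near fiftyfold, with no evident tightening from stacking. Unlike a pellet, the signal cannot be analysed into ingredients, so suppress the second process before choosing a replicate count.

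1. Couple six twofold protein dilutions, from 1 µM to about 30 nM.
2. Run native ligand and a non-cleavable analogue, verified by HPLC, on each.
3. Find where the native KD plateaus at low density, and check that the analogue agrees.
4. Replicate at that density, letting the scatter there set the number of chips.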